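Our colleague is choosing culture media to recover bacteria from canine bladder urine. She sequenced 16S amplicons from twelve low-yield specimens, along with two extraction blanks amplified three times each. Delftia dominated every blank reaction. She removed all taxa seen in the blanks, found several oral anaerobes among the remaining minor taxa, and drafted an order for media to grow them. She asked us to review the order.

Subtracting blank taxa leaves contaminants so scarce, about one copy per PCR or fewer, that they enter reactions haphazardly. Her anaerobes could be among them. Before ordering, she should restore the counts and find, in each specimen, the most abundant of the blanks' top five contaminants, probably Delftia. Taxa above its level are culture targets. Those at 20% to 100% of its level are likely candidates only if missing from all blanks. Anything lower justifies no purchase. Low-load specimens without that reference need replicate PCRs, keeping recurring taxa that controls cannot explain.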